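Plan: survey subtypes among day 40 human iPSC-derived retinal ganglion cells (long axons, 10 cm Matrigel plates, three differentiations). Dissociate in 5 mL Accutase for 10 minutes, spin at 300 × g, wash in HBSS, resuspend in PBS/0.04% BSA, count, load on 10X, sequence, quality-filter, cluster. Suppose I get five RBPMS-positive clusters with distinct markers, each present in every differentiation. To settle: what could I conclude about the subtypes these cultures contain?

Accutase releases cells by gentle proteolysis. Long axons shear off as the network breaks up, but many somata reseal and retain their RNA. Could enough die to spoil the survey? Ten minutes is a mild treatment, the spin and wash remove much of the debris and free RNA, and quality filtering removes most damaged cells through their low gene counts and high mitochondrial fractions. To create false groups, damage would have to dominate the surviving profiles, giving clusters defined by stress genes or poor RNA content. It is an unlikely source of five distinct marker sets recurring in three differentiations. Cell death would mainly reduce the yield and perhaps shift the proportions.

I could therefore conclude that these cultures reproducibly contain at least five transcriptionally distinct RBPMS-positive ganglion cell populations. At day 40 these are candidate subtypes, since some may be stages of maturation. Next I would compare their markers with fetal and adult human retina to assign identities, and report the cluster sizes as fractions of recovered cells.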